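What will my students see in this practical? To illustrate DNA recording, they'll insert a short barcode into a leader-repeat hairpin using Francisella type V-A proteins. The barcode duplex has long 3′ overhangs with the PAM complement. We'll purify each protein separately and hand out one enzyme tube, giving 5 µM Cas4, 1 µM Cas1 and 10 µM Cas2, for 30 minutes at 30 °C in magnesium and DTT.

Most people would ask whether you have enough Cas4, since nanomolar amounts are unlikely to work, but 5 µM is the right range.

The single enzyme tube is the trouble. It turns a two-step process into one addition, which assumes that the enzymes tolerate each other. When the one needed last blocks the one needed first, neither step happens, however carefully people pipette.

Your barcode has to be shortened by Cas4 before Cas1 and Cas2 can insert it. Expect the whole class to see starting material and no product band, and to go home thinking that they spoiled the enzymes.

In this system, separately purified Cas1 suppresses Cas4's nuclease, although type I protocols might lead you to expect stimulation. The reason could be direct binding or shielding of the DNA.

Hand out two tubes. The first holds only Cas4, used at about 5 µM on 10 nM labelled barcode for 30 minutes at 18 °C. The second holds Cas1, Cas2 and the hairpin, and goes in afterwards for 30 minutes at 30 °C. Rehearse the first incubation with your own batch, because too much digestion destroys the barcode. If you want only one enzyme tube, prepare a co-expressed, co-purified complex of the three proteins, and give it 30 minutes at 18 °C with the barcode before adding the hairpin.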